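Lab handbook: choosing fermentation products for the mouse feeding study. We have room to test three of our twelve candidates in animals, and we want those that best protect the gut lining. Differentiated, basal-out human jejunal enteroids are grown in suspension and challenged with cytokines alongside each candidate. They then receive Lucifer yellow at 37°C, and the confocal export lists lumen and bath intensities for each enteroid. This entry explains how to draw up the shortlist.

Rank candidates by dye retention. Healthy enteroids of this type can pump Lucifer yellow inward, probably through BCRP, so choosing the darkest lumens could send the worst candidates into mice.

1. Verify accumulation in unchallenged controls, because evidence is limited and laboratories disagree. If they stay dark and fill after EDTA, exclusion scoring may serve.
2. Preload with 100 µM dye at 37°C for about 30 minutes, until the signal plateaus, to establish a baseline.
3. Follow about 40 enteroids per condition for 90 minutes in medium containing calcium, which junctions need. Calculate R = lumen/bath intensity, then R(t)/R(0), counting from the end of loading.
4. Add EDTA in excess of divalent cations for 30 minutes. A sharp fall confirms that junctions were holding the dye.
5. Choose a retention cutoff separating untreated from EDTA controls. Shortlist by the fraction that load, retain and release. Report nonloaders separately, since weak transport also leaves lumens dark.
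6. Retest finalists after bath washout, because pumping can hide modest leaks. Include parallel loading with the BCRP inhibitor Ko143, since candidates might alter transport.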